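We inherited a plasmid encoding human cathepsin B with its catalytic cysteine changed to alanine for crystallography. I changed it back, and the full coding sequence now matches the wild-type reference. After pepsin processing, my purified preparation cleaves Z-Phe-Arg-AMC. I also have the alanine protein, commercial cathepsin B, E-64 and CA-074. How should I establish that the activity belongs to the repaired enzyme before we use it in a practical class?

Use the standard inhibitor test. It can mislead when cysteine is restored in a naturally inactive paralog, whose other substitutions may alter ligand binding or stability. Your sequence matches wild-type human cathepsin B throughout, so there are no such substitutions, and you should expect normal sensitivity.

1. Process the repaired and alanine proteins side by side with your usual pepsin procedure. Stop with 10 µM pepstatin A, remove any beads, and check maturation on a gel.

2. Set out substrate blanks, a pepsin-only mock, the alanine protein and the commercial enzyme alongside your preparation.

3. Use 200 µL wells with citrate-phosphate buffer at pH 5.5, 2 mM DTT and 25 µM Z-Phe-Arg-AMC. Dilute the enzyme until the early trace is linear and its slope is proportional to the amount added.

4. Before adding substrate, incubate enzyme in the reducing buffer for fifteen minutes with 10 µM E-64, 1 µM CA-074 or vehicle. Give all wells the same solvent concentration and waiting time, and run replicates.

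5. Add substrate, record fluorescence for thirty minutes and fit the initial slopes. Residual activity equals (inhibited slope − blank slope) divided by (vehicle slope − blank slope).

6. Accept the preparation if both inhibitors remove nearly all activity, as they should for the commercial enzyme, and the alanine protein and mock stay at background. E-64 supports a cysteine protease assignment, and CA-074 supports cathepsin B in particular.

If substantial activity survives E-64, treat it as a fault to trace. When the commercial enzyme also escapes inhibition, replace the inhibitor stock and check your dilutions. When only your preparation escapes, suspect another protease or a sample mix-up, and verify and repurify the material before the class uses it.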